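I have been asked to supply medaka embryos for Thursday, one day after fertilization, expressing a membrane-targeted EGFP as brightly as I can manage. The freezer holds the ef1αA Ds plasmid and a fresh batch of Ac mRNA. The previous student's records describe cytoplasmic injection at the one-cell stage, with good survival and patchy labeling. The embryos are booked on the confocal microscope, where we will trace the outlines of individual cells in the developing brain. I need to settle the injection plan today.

What I need to decide first is where the protein must end up. If this were a request for maximum activity in a one-day extract of entire eggs, I would put this plasmid into the yolk. With ef1αA, that raises the yield about three- to fourfold, because grinding up the egg recovers protein whether or not the embryo made it.

But Thursday's measurement is of brain cells under a microscope. Only EGFP in those cells counts, and DNA left in medaka yolk reaches them poorly. The old records therefore have the site right.

I will seat one-cell eggs with the cell facing the needle, inject the plasmid and Ac mRNA into the cytoplasm, and incubate at 28°C. On Thursday I will choose normally shaped embryos with clear labeling in the head, paying no attention to how bright the egg looks overall. The patchiness should even help, since a labeled cell is easier to outline when its neighbors are dark.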